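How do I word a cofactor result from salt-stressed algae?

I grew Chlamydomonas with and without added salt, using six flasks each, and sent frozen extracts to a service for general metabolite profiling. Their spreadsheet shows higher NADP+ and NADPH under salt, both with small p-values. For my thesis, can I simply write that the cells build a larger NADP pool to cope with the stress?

Accepted answer: Not yet, because even "larger" could be wrong. Routine extraction and storage let these cofactors decay and interconvert, and salt-stressed extracts may differ in both losses and ion suppression. Replicate flasks would all share that bias. There is little evidence on how common reversals are, so check directly.

See whether NADP precursors and products of NADP-dependent reactions conflict with a rise. Whatever you find, grow about five new flasks per condition, since the old extracts cannot give back what they lost.

Filter the cells rapidly and plunge them into cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After about three minutes on ice, neutralize with roughly 9 µL of 15% ammonium bicarbonate per 100 µL to protect NADPH. Centrifuge cold and run targeted LC-MS that day, freshly calibrating each form.

Validate this for algae by spiking each form separately into the solvent for spare samples from both conditions. Look for interconversion, and confirm that recovery, (spiked − unspiked) / added, differs between conditions by much less than your effect. Base your sentence on summed moles per protein, and mention any disagreement with the service.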